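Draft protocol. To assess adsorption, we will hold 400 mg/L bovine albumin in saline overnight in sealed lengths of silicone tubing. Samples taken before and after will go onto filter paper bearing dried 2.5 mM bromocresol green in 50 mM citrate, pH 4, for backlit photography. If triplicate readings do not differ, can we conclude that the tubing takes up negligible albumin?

Comments. Leakage is the obvious concern overnight, but the lengths are sealed.

More troubling is that a small difference will be sought with solution conditions transplanted to a dry support. Such transfers can blunt a response, letting real changes sink into the noise. Here pH 4 and fairly strong citrate both reduce the colour change per mg/L, so tubing that removes albumin could pass as inert.

For reasons still unknown, bromocresol green on paper can respond two to three times more steeply at pH 5, and 50 mM buffer sacrifices about a third of the slope available at 10 mM.

1. Start with 2.5 mM dye in 10 mM citrate at pH 5.
2. Calibrate in triplicate at pH 4, 5 and 6 in one session, reading red intensity after 15 minutes.
3. Select by slope, detection limit and linearity around 400 mg/L, whatever the blank's colour.
4. Confirm that a dilution mimicking the smallest important loss is distinguishable before testing the tubing.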